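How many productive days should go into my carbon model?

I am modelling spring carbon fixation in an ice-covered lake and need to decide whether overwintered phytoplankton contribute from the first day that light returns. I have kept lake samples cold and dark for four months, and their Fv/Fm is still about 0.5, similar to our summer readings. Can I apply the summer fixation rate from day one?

Run rapid light curves on the stored samples before assigning any production. After prolonged darkness, Fv/Fm can look summery while electron transport is undetectable, since it measures only potential efficiency. Your model could then count carbon that was never fixed.

Increase irradiance E in 20-second steps through a range that saturates fresh phytoplankton, calculating rETR = 0.5 × E × (Fm′ − F)/Fm′. Repeat for a week or more under spring conditions, and count days as active only once transport is measurable. The carbon rate still needs separate calibration. Your present data show only that variable fluorescence survived storage.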